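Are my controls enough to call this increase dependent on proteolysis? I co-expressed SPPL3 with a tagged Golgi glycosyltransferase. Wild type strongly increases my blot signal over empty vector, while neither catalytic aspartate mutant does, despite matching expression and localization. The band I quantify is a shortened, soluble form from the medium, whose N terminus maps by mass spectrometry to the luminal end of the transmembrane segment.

Go ahead with your comparison of wild type and aspartate mutants, reporting normalized band intensities with uncertainty across independent transfections. Those mutants can mislead when an intact protein accumulates, because the aspartates may also bind and protect an uncut partner. That situation calls for binding measurements and an inactive mutant that keeps both aspartates. Your band, however, is itself a released cleavage product with a mapped cut. Sheltering an intact partner in the membrane would not produce it. You can conclude that the increased release depends on SPPL3's proteolytic activity.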